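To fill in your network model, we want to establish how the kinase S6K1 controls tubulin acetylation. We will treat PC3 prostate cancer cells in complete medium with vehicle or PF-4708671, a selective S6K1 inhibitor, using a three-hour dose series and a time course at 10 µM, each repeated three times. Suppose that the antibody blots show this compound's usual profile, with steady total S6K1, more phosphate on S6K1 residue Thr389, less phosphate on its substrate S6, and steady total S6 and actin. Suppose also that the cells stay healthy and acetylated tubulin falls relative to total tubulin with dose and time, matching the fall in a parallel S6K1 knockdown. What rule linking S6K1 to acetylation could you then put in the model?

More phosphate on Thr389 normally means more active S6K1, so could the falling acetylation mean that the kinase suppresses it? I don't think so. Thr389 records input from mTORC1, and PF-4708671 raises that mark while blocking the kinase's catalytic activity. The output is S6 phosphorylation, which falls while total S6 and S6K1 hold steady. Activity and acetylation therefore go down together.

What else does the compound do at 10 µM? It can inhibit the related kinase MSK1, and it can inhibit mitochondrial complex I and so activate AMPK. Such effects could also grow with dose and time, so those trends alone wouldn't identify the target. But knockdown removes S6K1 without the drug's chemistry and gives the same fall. That agreement points to S6K1, but which property of it matters? The drug changes two things, since it blocks catalysis and raises Thr389 phosphorylation. With total S6K1 steady, more phosphorylated protein means less unphosphorylated protein. Knockdown shrinks that pool too.

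Suppose the unphosphorylated form supported acetylation by binding a partner, with no catalysis involved. Both treatments would then lower acetylation, and the drug's effect would grow with dose and time. Those are exactly the results expected if catalysis were required, so these blots cannot choose between the explanations. The choice matters for a network, because suppressing mTORC1 lowers activity while enlarging the unphosphorylated pool, and the two rules would predict opposite outcomes there.

I would enter only that S6K1 supports tubulin acetylation in PC3 cells in complete medium, possibly indirectly, with dependence on kinase activity marked as unresolved. I am fairly confident of that much. Before attaching the link to a particular state of the protein, I would compare rescue of the knockdown by wild-type, kinase-dead, non-phosphorylatable and phosphomimetic S6K1.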